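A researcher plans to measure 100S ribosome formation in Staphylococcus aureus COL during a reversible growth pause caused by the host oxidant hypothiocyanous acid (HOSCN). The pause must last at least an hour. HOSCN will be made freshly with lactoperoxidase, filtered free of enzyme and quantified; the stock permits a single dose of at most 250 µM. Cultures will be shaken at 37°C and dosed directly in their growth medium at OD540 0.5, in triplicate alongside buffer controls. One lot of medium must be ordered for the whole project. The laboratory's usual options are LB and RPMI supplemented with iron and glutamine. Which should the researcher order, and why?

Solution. The dose is capped, so the task is to find the medium in which 250 µM HOSCN acts most strongly on the cells. S. aureus reduces this oxidant with MerA, and an hour's pause requires entry to keep pace with that defence.

First consider loss to the medium. LB is rich in peptides, which would rapidly consume hypochlorous acid and seems to argue for RPMI. HOSCN, however, is highly selective for thiols, and most of those in yeast extract and tryptone should be oxidised after autoclaving and aeration. Some loss is likely, but wholesale quenching is not. RPMI supplies cystine and only about 3 µM glutathione, so it has a modest advantage here. Its iron supplement matters little, since a few micromolar is small beside the dose and HOSCN acts mainly by direct thiol oxidation.

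Next consider which species reaches the cells. HOSCN has a pKa near 5, and the neutral acid crosses membranes much more readily than its anion. About one percent is protonated at pH 7, falling to a tenth of that at pH 8. LB should still be near neutral at OD540 0.5. Standard RPMI, however, is a tissue culture medium containing about 24 mM bicarbonate, intended for a carbon dioxide incubator. Shaken in air for the hours before dosing, it loses carbon dioxide and can drift to pH 8 or beyond. Acid from glucose metabolism will offset this, but probably only partly at such low density. The same dose could thus deliver several times to ten times less permeant oxidant, with no room to compensate.

Finally, consider the readout. Cells in LB may contain some 100S ribosomes before treatment, but the buffer controls establish that baseline.

The researcher should order LB. This is a moderately confident choice, assuming ordinary bicarbonate RPMI and no gassing. Because the duration cannot be calculated, dose one culture in existing LB before buying the lot, confirming that growth stops for an hour and then resumes.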